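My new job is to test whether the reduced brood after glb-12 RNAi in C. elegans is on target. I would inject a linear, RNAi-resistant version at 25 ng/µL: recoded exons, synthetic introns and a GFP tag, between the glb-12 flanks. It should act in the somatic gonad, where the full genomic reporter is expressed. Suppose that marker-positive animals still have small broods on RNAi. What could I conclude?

Recoding this gene also strips out its internal noncoding sequence. Whenever that sequence helps direct expression, the replacement can be missing from the very cells it is meant to repair. Here the native introns are gone, so small broods could simply mean that the gonad has no rescuing protein. I might wrongly blame an off-target effect, or a nonfunctional fusion.

So I could conclude very little. The glb-12 flanks need the gene's own introns for somatic gonad expression, probably for enhancers within them, and synthetic ones won't do.

I needn't reclone. I'll purify short genomic PCR products for intron 1, introns 2 plus 3, and intron 4, and add each at 2–6 ng/µL to the rescue mix. Before counting broods, I'll look for somatic gonad GFP in at least ten animals from several lines.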